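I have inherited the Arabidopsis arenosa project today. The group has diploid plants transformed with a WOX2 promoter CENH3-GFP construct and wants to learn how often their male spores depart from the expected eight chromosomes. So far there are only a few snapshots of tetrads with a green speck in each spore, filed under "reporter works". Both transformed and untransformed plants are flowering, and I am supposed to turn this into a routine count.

Those specks do not yet tell me that the reporter works. In A. thaliana, meiocytes, tetrads and young microspores typically have one green autofluorescent dot without any transgene. It lasts until the mid-uninucleate stage, and WOX2-driven labeling arrives only at the late uninucleate stage. Scoring tetrads could therefore mean scoring no centromeres at all.

My candidate is the late uninucleate spore, which is large and vacuolate, with one decondensed nucleus. If I wait longer, I will face mitotic doublets and then diffuse or tightly packed signals.

However, labs have had mixed results, and a different species needs its own calibration. I will image buds from youngest to oldest on transformed and untransformed plants without changing the settings. I need a stage where the untransformed spores have no speck and the transformed ones have distinct nuclear dots.

If that window exists, I will take whole-nucleus stacks of at least 100 spores in each of three replicates. Nine dots would suggest a gain. Seven could be two centromeres overlapping, so I will confirm losses with meiosis II spreads.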